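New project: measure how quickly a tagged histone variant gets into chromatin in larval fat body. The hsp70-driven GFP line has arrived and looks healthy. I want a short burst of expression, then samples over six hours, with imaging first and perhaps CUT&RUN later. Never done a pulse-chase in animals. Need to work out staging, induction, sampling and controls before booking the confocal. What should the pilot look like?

I'll start with one 20 minute shock at 37 °C, submerging larvae in moist tubes, then return them to food at 25 °C. Two-hour egg collections, aged uncrowded to about 84 hours, should keep the chase ahead of wandering.

I'll fix six larvae's fat bodies at 0, 0.5, 1, 2, 4 and 6 hours in 4% formaldehyde for 20 minutes, alongside unshocked and shocked wild-type controls. Nuclear GFP doesn't prove incorporation, so I'll pre-extract half of each sample with detergent and 300 mM salt, then measure retained GFP against DAPI at fixed settings.

Anti-GFP staining will get around slow GFP maturation, and RT-qPCR will show when the pulse ends. EdU can flag replication-coupled deposition. If incorporation starts late or unevenly, I'll compare 30 minutes at 35 °C, since 37 °C temporarily blocks most transcription, though the milder shock may not help in fat body. I'll check slides on a widefield before booking, and save CUT&RUN for the informative times.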